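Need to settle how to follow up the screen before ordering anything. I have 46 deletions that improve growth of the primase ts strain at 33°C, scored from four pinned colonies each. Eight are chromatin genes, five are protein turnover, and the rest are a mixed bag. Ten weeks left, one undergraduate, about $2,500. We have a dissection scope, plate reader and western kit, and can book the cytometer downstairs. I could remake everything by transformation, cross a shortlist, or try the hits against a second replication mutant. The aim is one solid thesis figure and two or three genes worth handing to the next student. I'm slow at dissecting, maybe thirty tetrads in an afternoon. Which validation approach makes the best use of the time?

I'd retest all 46 cheaply, remake the best ten or twelve by transformation, blot for primase, and cross only the final three. Transformation separates each deletion from background mutations in the screen strains without making dissection your bottleneck.

- In weeks 1 and 2, have the undergraduate streak out the hits and spot them at 25, 33 and 35°C beside the ts parent and a neutral deletion from the screen. Be suspicious of anything that grows like wild type at 37°C, since it may have lost the ts allele or be diploid. Choose on strength and reproducibility, taking two or three each from chromatin and turnover, plus the best of the rest. Request a primase antibody now.
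- In weeks 3 to 5, amplify each deletion cassette with about 300 bp of flank and transform a fresh ts parent, recovering at 25°C without a harsh heat shock. Keep three independent transformants, checking the junctions and loss of the gene. Advance genes only if all three suppress, though each could still have acquired a suppressor. Blot those isolates beside wild type and the ts parent after about three hours at 35°C, with a loading control. If the parent loses primase and a double keeps it, the rescue may just reflect restored protein, so favour hits where it stays low. If the parent's protein is stable, rely on the genetics.
- In weeks 6 to 8, cross the best three to wild type and dissect about twenty tetrads each, which is two or three afternoons in total. Suppression should follow the deletion among the ts spores, and disappear when you add the gene back. Meanwhile, run DNA content cytometry after a shift to 33°C to see whether S phase improves.
- Keep weeks 9 and 10 for repeats, freezing strains and the figure, which would show spots, doubling times from three isolates, the blot and cytometry profiles.

Primers, enzymes, selection drugs and sequencing should come to roughly $1,200 to $1,500, leaving room for blots and cytometer time. Order gene-specific primers after the retest, and check whether any hits overlap a neighbouring gene.

If the ts strain transforms poorly, cross a shortlist of six instead. A second replication mutant tests specificity, so leave that for validated winners or the next student, along with a second deletion in each pathway. If a turnover gene survives, stabilising the mutant protein is the likeliest explanation.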